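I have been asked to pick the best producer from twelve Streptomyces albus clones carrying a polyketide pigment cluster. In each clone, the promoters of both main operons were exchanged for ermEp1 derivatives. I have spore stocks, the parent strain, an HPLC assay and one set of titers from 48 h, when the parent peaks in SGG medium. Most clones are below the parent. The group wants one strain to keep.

Before I rank anything, I need to know when these clones produce. The 48 h harvest was chosen for the native promoters. Nominally constitutive replacements can postpone onset by about half a day and extend production by days, so my best clone could look poor at that point.

I will grow the parent and clones in triplicate and sample every 12 h for at least 96 h, adding points between 12 and 30 h. I will record dry biomass and each congener, and continue until the titers level off. Onset lies between the last negative and first positive samples. Then I can compare each strain at its own best harvest.

I also cannot assume that the strongest pair wins, because pushing both operons can lower total output. Reporter fusions sampled on the same schedule will separate strength from timing, RNA will confirm expression within the cluster, and single replacements will show whether the pairing matters.

The evidence for the delay is narrow, so my own curves will set the harvest times.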